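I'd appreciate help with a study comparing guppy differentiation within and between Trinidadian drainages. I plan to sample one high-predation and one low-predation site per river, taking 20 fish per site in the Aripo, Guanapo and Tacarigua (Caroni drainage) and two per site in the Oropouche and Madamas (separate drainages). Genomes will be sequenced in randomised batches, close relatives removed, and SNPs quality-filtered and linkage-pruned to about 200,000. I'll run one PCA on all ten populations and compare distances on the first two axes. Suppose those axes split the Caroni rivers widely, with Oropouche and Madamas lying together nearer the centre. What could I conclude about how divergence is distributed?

PCA finds the directions explaining most variance across individuals, so each population's influence depends on its sample size as well as its divergence. Here Caroni supplies 120 of 128 fish, while each other drainage supplies four. Roughly, a split between two groups of 40 carries five times the variance of an equally large split between four fish and the rest. An outside drainage could therefore be several times more divergent in squared distance and still miss the first two axes. Its fish would fall near the centre because those axes describe differences among Caroni rivers.

The routine filters could worsen this. An allele fixed in one outside drainage and absent elsewhere has an overall frequency of about 3%, so a 5% minor allele frequency cutoff would delete it. Linkage pruning on pooled fish can also remove drainage-specific markers, because population structure makes them correlated. Randomised batches protect against sequencing artefacts but correct neither problem.

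The plot would support structure within Caroni, but it would not show that divergence within drainages exceeds that between them, or that Oropouche and Madamas are similar. Both could be strongly distinct along later axes. The comparison should instead use pairwise Hudson's FST, which accounts for sample size, and absolute divergence, dXY, calculated with invariant sites and without frequency filtering or pruning. Two fish per site can give useful genome-wide averages. PCA should be repeated on subsamples of two fish per site, with one Caroni river at a time, and further rivers outside Caroni would be needed to generalise across drainages.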